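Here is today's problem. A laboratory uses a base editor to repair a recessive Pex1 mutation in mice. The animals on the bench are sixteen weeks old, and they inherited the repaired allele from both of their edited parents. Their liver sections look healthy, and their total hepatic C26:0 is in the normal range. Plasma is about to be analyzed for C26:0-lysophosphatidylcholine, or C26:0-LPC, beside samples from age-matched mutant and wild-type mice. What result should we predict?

A lipid's concentration reflects the sources and turnover of the particular pool you measure. So ask yourselves whether anything feeding this pool is still defective, or ever was.

That question matters when you take a mutant pup and correct just its liver. Total hepatic C26:0 can then return almost to normal while C26:0-LPC stays high for months, even in the liver. The total sums chains from many lipids, whereas LPC is one small pool with its own remodeling and clearance, possibly topped up by uncorrected tissues. In that animal, you could not predict one from the other.

But look at how our mice got their repair. They inherited it. Every cell, including every blood-forming cell, has had working Pex1 since conception. There is no mutant tissue to supply excess lipid, and there was no earlier period of disease in which it could build up.

So make the ordinary prediction, which is wild-type C26:0-LPC. Run the plasma, divide mutant minus repaired by mutant minus wild type, and expect a value near one. If the marker comes back high, recheck the sample identity and genotype.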